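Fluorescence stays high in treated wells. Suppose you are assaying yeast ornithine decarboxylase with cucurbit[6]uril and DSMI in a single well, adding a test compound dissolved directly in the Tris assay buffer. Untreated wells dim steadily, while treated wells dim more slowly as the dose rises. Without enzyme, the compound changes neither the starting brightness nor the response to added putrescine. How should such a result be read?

This pattern indicates inhibition. Readings from this reporter become unreliable when compounds bring in DMSO, which dims the complex and at 0.5% removes most of the window despite matched controls. Your compound is dissolved in buffer, so that cause is absent, and the enzyme-free wells show that the reporter responds normally.

Subtract the enzyme-free drift from each initial slope, divide by the corrected untreated slope, and plot the remaining activity against dose. No separate detection step is needed. Keep the continuous one-well assay and conclude that the compound slows putrescine formation.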